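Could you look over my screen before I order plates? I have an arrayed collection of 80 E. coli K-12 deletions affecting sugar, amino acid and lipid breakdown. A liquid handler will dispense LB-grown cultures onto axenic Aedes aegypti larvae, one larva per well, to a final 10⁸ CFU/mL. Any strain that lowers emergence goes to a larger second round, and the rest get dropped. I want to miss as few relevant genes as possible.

Add a dilution step to round one, because anything missed there is gone for good. At your planned density, the cells probably carry enough nutrients from LB to compensate for a deleted pathway. A sparse inoculum has to grow on the larval food, so its metabolic shortcomings can reach the larva.

Have the robot dispense washed cells at about 10³ as well as 10⁸ CFU/mL, with equal food, the parent at both doses and uninoculated wells. Check delivery by plating. Pilot the parent first, and raise the low dose only as far as reliable development requires.

Select candidates by their low-dose emergence relative to the parent. Then measure viable counts in water over time and in fourth instars. Normal counts with fewer adults suggest a metabolic contribution, which you should confirm by complementation. Reduced counts may only reflect weak growth or colonisation.

Drop a gene only if its low-dose confidence interval rules out a loss you would care about. Masking has support for fatty acid degradation, but remains untested for your sugar and amino acid genes.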